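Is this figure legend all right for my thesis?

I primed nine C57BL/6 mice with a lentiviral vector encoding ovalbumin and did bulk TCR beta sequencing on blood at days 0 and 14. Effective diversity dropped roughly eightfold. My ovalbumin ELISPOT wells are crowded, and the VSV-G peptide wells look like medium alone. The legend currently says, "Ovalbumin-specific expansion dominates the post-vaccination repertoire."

That wording goes beyond your data. An empty lentiviral vector can itself lower blood diversity roughly tenfold, so eightfold could occur without ovalbumin. The estimate has little data behind it, and your preparation needs its own measurement. Quiet VSV-G wells show only that few cells released the measured cytokine to those peptides. Other particle proteins and producer-cell residues went untested.

To make an attribution, run vaccinated mice alongside empty-vector mice, keeping production, dose, route and schedule alike. Sequence both at days 0 and 14 and downsample equally. Calculate D = exp(−Σ p ln p) over clonotype frequencies p, then ask whether log10(D_day14/D_day0) is more negative in vaccinated animals.

It may not be, even with a good ovalbumin response. Check whether clones above 1% occupy more of the repertoire than in controls and whether particular V/J segments are consistently favored. Sequencing tetramer-sorted cells can confirm those leads.

With your present data, write: "Diversity decreased after priming; responses to ovalbumin and to the vector preparation were not distinguished." Give the ELISPOT its own panel.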